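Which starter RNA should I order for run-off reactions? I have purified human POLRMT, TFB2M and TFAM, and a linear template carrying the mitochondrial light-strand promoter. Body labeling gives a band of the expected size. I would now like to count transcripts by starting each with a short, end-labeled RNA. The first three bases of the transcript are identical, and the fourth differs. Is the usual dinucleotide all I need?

Best answer: Order the RNA trinucleotide matching +1 to +3, and use it with a labeled 5′ phosphate. Although its bases are identical, POLRMT extends it efficiently and specifically into full-length RNA.

The dinucleotide is the one that slips on this repeat. It can also pick up the +4 nucleotide too early, leaving a dead-end trimer. Don't try to anchor the primer by shifting it to +2 to +4, because that is the same trimer, and it primes poorly. Either choice should understate promoter strength, though by how much is unknown.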